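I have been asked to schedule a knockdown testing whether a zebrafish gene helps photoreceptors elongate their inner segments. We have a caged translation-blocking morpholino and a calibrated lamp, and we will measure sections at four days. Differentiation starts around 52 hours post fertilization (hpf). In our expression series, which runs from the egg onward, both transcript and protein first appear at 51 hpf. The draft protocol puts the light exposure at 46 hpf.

I will keep the exposure at 46 hpf. A lead of nearly a day becomes necessary when cells already hold the target protein, because blocking translation leaves that supply working until it decays. Here, neither message nor protein appears until 51 hpf, so there is no supply to wait out. The morpholino will be free about five hours before the first transcripts arrive and can block them as they are made. I will go ahead as drafted, with the usual unirradiated siblings and a protein stain to confirm knockdown.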